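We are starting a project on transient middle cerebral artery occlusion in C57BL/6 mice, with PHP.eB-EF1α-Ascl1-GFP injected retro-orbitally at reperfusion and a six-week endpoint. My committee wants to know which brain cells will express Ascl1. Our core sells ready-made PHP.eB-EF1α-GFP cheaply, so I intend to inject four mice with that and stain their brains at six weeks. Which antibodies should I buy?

Run the pilot with Ascl1-GFP itself, in stroke mice, using your treatment dose, route and timing. Use the cheap vector for healthy and stroke comparison groups.

This matters more than the antibodies. PHP.eB enters through endothelium, and both injury and cargo can change what gets labeled. Expect endothelium to be a few percent of GFP-only cells in healthy brain but perhaps half after stroke. A transcription factor such as NeuroD1 can nearly eliminate that vascular signal within a week. Evidence across cargoes is thin, so only your own groups can show what Ascl1 does.

Buy antibodies against GFP, Ascl1, CD31, NeuN, GFAP, Iba1, Olig2 and Ly6A. Add collections around days 3 and 7, since early expression may be gone by six weeks. Score core, peri-infarct and contralateral tissue separately, recording both densities and percentages. Before calling any population negative, assay it for vector-derived Ascl1 RNA and vector genomes. Because Ascl1 may change cell identity, include independent lineage tracing to establish what the labeled cells were originally.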